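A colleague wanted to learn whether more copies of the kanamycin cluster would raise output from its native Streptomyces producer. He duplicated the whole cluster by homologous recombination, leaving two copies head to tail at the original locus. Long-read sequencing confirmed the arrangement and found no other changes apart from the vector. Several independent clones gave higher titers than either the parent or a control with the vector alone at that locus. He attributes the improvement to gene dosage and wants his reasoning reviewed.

His reading is sound. A dosage claim becomes doubtful when the added cluster goes somewhere new, as when a cluster from a chromosome arm is integrated at the ΦC31 site in the core. Number and surroundings then change together, and one relocated copy may do as well as two, or may bring no gain. That design calls for a strain with the native cluster deleted and a single copy at the integration site. Reports of such position effects are sparse and mixed, so anyone using that design should check their own background.

Here, both copies lie at the original locus. The cluster has stayed in its neighborhood, so there is no relocation effect to separate out. Building a strain with a lone copy elsewhere would answer a question that his experiment never raised. He can finish with the ordinary analysis.

1. He should confirm that the duplication persists in samples from the end of fermentation, because tandem repeats can contract or expand. Quantitative PCR against a nearby single-copy gene will serve.
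2. He should compare cultures grown together under the same conditions, treating independent clones as the biological replicates and including the weaker ones.
3. He should subtract the mean titer of the vector control from the mean titer of the duplicated clones, and give a confidence interval for that difference. Showing the parent alongside reveals any effect of the vector itself.
4. He should inspect the growth data so that he can say whether the cultures make more product per unit of biomass.
5. If he wants to describe how the pathway responds, he can follow biosynthetic, regulatory and resistance transcripts over time.

He can then report that increasing cluster dosage at the native locus raised kanamycin titer in this strain under these conditions. That does not promise an equal gain from a third copy, but his present conclusion needs no further strain construction.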